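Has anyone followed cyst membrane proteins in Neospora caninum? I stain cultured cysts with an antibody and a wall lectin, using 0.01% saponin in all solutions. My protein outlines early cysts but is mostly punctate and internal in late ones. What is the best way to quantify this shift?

This pattern can arise when detergent extracts protein more readily from older cysts, as happens with Toxoplasma GRA5. Before quantifying movement, permeabilize fixed coverslips once with 0.01% saponin for 10 minutes, then block, stain and wash without detergent. This can leave young walls unstained by lectin, so include continuous-saponin and 0.2% Triton X-100 coverslips at each age, identifying cysts by transmitted light and a bradyzoite marker. Compare the fractions with outlines. If only pulsed late cysts keep theirs, suspect extraction. Neospora may differ, so test your earliest and latest ages first.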